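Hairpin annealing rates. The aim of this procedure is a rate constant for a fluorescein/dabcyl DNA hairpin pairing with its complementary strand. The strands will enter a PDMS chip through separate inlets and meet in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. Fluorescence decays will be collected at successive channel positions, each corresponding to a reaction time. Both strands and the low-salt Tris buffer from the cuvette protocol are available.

Run this reaction at 150 mM NaCl.

1. Replace the cuvette buffer with 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Low salt distorts the hairpin's decay in these droplets, although it is harmless in cuvettes, so it would compromise your unreacted baseline.
2. Prepare both strands and any spacer stream in this buffer, because a salt-free inlet dilutes the NaCl.
3. Record decays along the channel. In this buffer, equilibrated hairpin and duplex match their cuvette decays and stay constant, so fit the progression between them as annealing.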